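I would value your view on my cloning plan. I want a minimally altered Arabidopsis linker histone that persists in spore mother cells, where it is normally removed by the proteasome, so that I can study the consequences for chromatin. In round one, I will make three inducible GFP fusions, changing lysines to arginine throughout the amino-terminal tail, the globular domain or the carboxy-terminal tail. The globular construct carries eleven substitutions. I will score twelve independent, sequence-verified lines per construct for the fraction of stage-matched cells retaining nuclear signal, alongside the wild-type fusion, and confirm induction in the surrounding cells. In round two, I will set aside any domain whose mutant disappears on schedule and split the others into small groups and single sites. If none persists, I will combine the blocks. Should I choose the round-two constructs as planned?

A mutant that persists would be informative, because it would point to lysines needed for removal. Your selection rule leans on the opposite result, and assumes that a mutant which disappears on time has left by the normal route.

Several causes of a misleading result are already covered. Twelve verified lines make insertion effects unlikely, stage matching prevents early cells from passing as persistent ones, and signal in neighbouring cells confirms induction. If lysines in different domains can substitute for one another, your combined blocks should help reveal that. The tails are also largely disordered and bind mainly through charge, which arginine preserves, so those constructs are reasonably likely to behave like histones.

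The globular domain is less forgiving. It is a compact fold of about eighty residues whose lysines help position it on the nucleosome, and eleven substitutions could loosen either the fold or its binding. Suppose one of those lysines really is required for normal removal. The mutant would escape that route, but a poorly folded or unbound histone could be cleared by protein quality control, using the many lysines left in its tails and GFP, or simply disperse from the nucleus. You would score it as gone. Fluorescence in surrounding cells would not exclude this, since GFP folds independently and those cells are not stripping their linker histone.

You would then discard the domain containing the very single substitution you want, one that might block removal while leaving the protein intact. Combining blocks would not recover it, because any combination containing the globular block would inherit the same damage. I cannot say that this will happen, but it is plausible enough, and a few extra constructs cost much less than another generation of transformants spent on the wrong domains.

Keep round one, and apply your rule provisionally to the tails. Carry the globular domain into round two even if its mutant disappears on schedule, dividing its lysines into groups of two or three and then resolving any persistent group into single sites.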